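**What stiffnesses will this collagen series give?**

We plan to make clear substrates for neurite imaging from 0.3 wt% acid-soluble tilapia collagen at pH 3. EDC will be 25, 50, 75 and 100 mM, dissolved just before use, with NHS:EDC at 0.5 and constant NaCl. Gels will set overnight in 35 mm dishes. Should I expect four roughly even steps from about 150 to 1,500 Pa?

**Best answer**

People will warn you about EDC hydrolysing in stored stocks, but yours will be fresh.

I'd look instead at the assumption that two reagents, raised together, act as one smooth dial. A proportion that is customary for making a reaction go carries no guarantee that a material's properties will track the dose.

Your proportion is 0.5, and there this collagen's stiffness loses its linear relation to EDC. The reason is unknown, and I can't tell you which dishes will come out high or low. Label them as even steps, and a kink in the gel series could pass for a threshold in neurite growth.

Hold NHS:EDC at 0.1 and work between 22 and 100 mM EDC. Stiffness then rises steadily: expect roughly 145 Pa from 22 mM EDC with 2.2 mM NHS, 780 Pa from 50 with 5, and 1,490 Pa from 100 with 10. Mix on ice without neutralizing buffer, and set overnight at 25 °C. Measure those three recipes with your own lot by rheometry at 37 °C after 24 hours, then choose your middle doses by interpolating between neighbouring points.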